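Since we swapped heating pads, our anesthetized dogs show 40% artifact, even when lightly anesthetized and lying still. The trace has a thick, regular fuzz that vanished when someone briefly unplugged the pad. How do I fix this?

The new pad is almost certainly putting 50 or 60 Hz mains interference into your leads. Try these in order, watching the trace after each.

1. Go back to the old pad, or use a circulating water blanket with its pump well away from the head.
2. If you must keep this pad, move it and its cord away from the leads, bundle the leads together, and try a separate grounded outlet.
3. Check impedances and reseat the ground and reference electrodes, since poor contact amplifies hum.
4. Match the notch filter to your mains frequency, though this may only tidy the display.

Failing that, unplug the pad for each recording window and monitor temperature, as switching it off may not be enough. Have it checked for electrical leakage before reusing it.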